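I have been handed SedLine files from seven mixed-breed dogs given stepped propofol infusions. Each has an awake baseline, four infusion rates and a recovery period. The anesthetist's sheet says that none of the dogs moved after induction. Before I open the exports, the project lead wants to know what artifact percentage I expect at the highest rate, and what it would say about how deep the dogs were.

My guess is a few percent, but that would say little about depth. Low artifact is compatible with a mostly flat EEG. At peak suppression, propofol and isoflurane can average less artifact than wakefulness, while sevoflurane can average far more. Nobody knows why, and the evidence is slim, so I cannot assume propofol is exempt. This monitor sometimes flags heavy suppression even when a dog is still.

What I really need is the raw trace lined up with suppression ratio, muscle activity and artifact. I will plot them within dogs and summarize each dog at each rate before pooling. I will also score 100 × suppressed time / total time myself and compare it with the displayed ratio.

Where flags appear, flat EEG with quiet muscles and sound impedance will send me to the dose and blood pressure records. Busy muscles would suggest movement, and bad impedance an electrode. Flags fading in early recovery, with electrodes untouched, would support suppression.

A blanket cutoff might cost me the deepest minutes, so I will count any exclusions per rate and run everything both ways.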